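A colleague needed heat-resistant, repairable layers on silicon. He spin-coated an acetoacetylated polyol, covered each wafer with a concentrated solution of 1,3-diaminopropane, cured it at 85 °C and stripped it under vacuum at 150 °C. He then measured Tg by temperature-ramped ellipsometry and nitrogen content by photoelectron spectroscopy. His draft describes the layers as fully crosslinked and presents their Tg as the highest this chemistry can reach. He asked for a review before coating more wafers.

Neither claim follows yet, chiefly because flooding supplies a large excess of this particular diamine. Many molecules attach at one end, and the other end can apparently attack the same enamine. The cyclic aminal connects no chains and survives stripping. A thin layer helps free diamine escape, but cannot be counted on to undo the rings. I recommend these steps.

1. Calculate the ring size as n + 3, where n counts the atoms between the nitrogens. Here it is a favorable six, so expect Tg to peak and then decline with feed.
2. Switch to a long diamine if flooding is essential. Otherwise, meter 1.0–1.2 amine groups per acetoacetate into the coating solution. This choice matters most.
3. Coat wafers at closely spaced ratios from 1 to 2.5 and compare them with the flooded ones. Include a long-diamine series, which should plateau. Record transition widths, since they may be broad.
4. Take infrared spectra before and after stripping. Enamine absorbs near 1649 and 1597 cm⁻¹. Ester returning at 1739 cm⁻¹ with a band near 1238 cm⁻¹ suggests aminal, whereas unreacted acetoacetate also shows ketone at 1714 cm⁻¹.
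5. Assess crosslinking by swelling the layers in solvent vapor on the ellipsometer. A stoichiometric nitrogen content cannot distinguish bridges from rings.
6. Since repair requires bond exchange, examine matching material by fast scanning calorimetry. Cool at 0.005–0.1 K/s, heat at 50–1000 K/s, and seek a second endotherm above Tg. For each event, plot ln(β/T²) against 1/T, with heating rate β and event temperature T in kelvin. The slope is −Ea/R. Exchange should have a much lower activation energy than the glass transition, and its signal may vanish at large excess.

The draft should call the aminal probable, because support is indirect and limited to one polymer. His own feed series and swelling measurements should set the working ratio.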